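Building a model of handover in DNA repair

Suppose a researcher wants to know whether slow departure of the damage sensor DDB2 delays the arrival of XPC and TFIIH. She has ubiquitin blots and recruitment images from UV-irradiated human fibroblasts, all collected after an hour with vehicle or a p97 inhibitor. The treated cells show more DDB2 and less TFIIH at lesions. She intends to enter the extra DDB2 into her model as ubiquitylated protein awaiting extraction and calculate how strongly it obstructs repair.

Such data arise from several linked processes. DDB2 binds a lesion, its ligase draws on free ubiquitin to modify DDB2 and XPC, and p97 extracts modified DDB2. An inhibitor given in advance blocks extraction, but probably also locks ubiquitin in conjugates throughout the cell. The UV-induced burst can then be strongly suppressed, as it can after proteasome inhibition. The extra DDB2 may therefore carry less ubiquitin, and poor TFIIH recruitment may partly reflect lost XPC modification. The proposed model would misassign both.

The first task is to measure ubiquitylation without inhibitors. Harvest 15 minutes after 30 J/m² UV-C, using denaturing lysis and nuclease digestion, and sample neighboring times to find the peak. Next, compare vehicle with drug given before, at or after irradiation, each with an unirradiated control. Late dosing is untested and is worth adopting only if it improves on vehicle. For each sample, calculate:

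Relative ubiquitylation = (ubiquitin signal / recovered DDB2) / (the same ratio in unirradiated vehicle).

Examine XPC ubiquitylation and, ideally, free ubiquitin as well. If both decline, general depletion is plausible.

The cost of retention is better estimated genetically. Rescue DDB2 knockout cells with wild-type protein or a version lacking the first 40 residues, which escapes detectable UV-induced ubiquitylation and lingers modestly longer. Verify that it assembles its ligase and supports XPC ubiquitylation, then compare downstream recruitment. A knockout alone is inadequate because it also loses that XPC modification. Finally, treat the mutant with inhibitor. Reduced XPC or TFIIH recruitment with unchanged DDB2 reveals a separate drug effect that the model must accommodate.

Suppression is not seen uniformly across laboratories, and depletion remains an inference. Brief treatments, late harvests and isolated chromatin may differ, so check the actual conditions before fitting anything.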